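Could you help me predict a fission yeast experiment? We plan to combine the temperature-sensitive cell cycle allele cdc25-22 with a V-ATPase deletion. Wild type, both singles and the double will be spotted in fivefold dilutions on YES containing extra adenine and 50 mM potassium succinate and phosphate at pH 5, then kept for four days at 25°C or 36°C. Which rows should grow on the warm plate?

You're taking a restrictive temperature from standard medium and using it on a modified one. Such thresholds belong to the allele and its surroundings together, and can move when the recipe does. The textbook prediction is that both cdc25-22 rows will be blank. If the buffer eases that defect, you'll have underestimated growth, and could mistake a correct strain for a revertant.

There is reason to check. In budding yeast, YEPD buffered to pH 5 lets the temperature-sensitive mutants glc7-12 and rsp5-1 grow at 37°C, while either combined with a V-ATPase deletion grows very poorly. One affects a phosphatase and the other a ubiquitin ligase, so a function unrelated to pH is no assurance. Still, the evidence is thin and the mechanism unknown, which makes this only a suspicion for your species.

Before predicting, spot cdc25-22 and wild type on buffered and unbuffered YES at both temperatures. Mutant growth at 36°C only with buffer would indicate suppression. In that case, look for the defect in the double, comparing its relative fitness with the product of the singles' on the same buffered plate.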